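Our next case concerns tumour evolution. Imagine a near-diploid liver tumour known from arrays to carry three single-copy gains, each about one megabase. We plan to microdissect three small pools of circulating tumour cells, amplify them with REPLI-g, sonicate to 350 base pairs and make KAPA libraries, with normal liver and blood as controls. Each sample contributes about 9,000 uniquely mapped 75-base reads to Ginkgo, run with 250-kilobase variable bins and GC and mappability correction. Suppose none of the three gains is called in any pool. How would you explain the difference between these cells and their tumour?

A tumour cell entering the blood loses its attachments, experiences shear, and then waits through collection and microdissection. It may change its transcription or begin apoptosis, but none of this selectively removes three extra megabase segments. If it left the tumour with those gains, it should still have them at lysis. The question is whether they remain visible afterwards.

Its DNA is first copied by REPLI-g, which amplifies some regions more than others. With few starting cells, local distortion can rival the 50% increase produced by a third copy, and GC and mappability correction cannot remove the random part of it.

The larger loss comes at sequencing. Nine thousand 75-base reads total about 0.68 megabases, or roughly 0.02% of the genome. Spread across roughly 12,000 bins, they give about 0.75 reads per bin, leaving around half the bins empty even with perfect amplification. A diploid megabase receives about three reads, and a gained megabase about four and a half. That excess of 1.5 reads is smaller than the Poisson standard deviation of about 1.7 at baseline. Ginkgo cannot reliably segment such a signal, and normal controls cannot supply the missing counts. Even combining all three pools gives only about 13.5 reads against nine per region.

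No difference between the cells and their tumour has therefore been shown. Missing all three gains is the expected result even if every cell carries them, so neither a separate subclone nor loss during dissemination needs invoking. As a rough estimate, counting noise alone demands several hundred thousand reads per pool, and a few million would be more realistic. Tumour material diluted to the same input, amplified and sequenced identically, should recover the three gains before their absence from circulating cells is interpreted. If it fails at that depth, a more uniform amplification method is needed.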